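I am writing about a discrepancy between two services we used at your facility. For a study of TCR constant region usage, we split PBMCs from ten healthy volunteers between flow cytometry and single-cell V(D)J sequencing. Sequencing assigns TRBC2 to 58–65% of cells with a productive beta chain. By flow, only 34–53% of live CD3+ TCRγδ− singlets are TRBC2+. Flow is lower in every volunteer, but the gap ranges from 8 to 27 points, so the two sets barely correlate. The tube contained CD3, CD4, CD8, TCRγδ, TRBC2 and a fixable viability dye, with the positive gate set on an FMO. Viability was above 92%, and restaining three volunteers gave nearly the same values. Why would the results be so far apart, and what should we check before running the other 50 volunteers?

The flow assay is most likely undercounting TRBC2, and I would first check which antibody clone was used. Some, including SAM.2, can leave dim TRBC2+ cells below the gate, missing a different fraction in each donor. This does not happen in every lab, so confirm it in your panel. Your sequencing values are typical of healthy donors. An FMO defines background but cannot show whether all positive cells clear it.

The quickest check is to add TRBC1 (clone JOVI.1) in three volunteers, including those with the smallest and largest gaps. You should see two distinct populations totalling at least about 95% of αβ T cells. If TRBC1 is around 35–42% and the double negatives match each gap, the TRBC2 stain is responsible.

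Too little antibody or a dim fluorochrome can also cause this, so titrate at your actual cell number and move to PE if needed. Next is interference from the CD3 antibody, which binds the same receptor complex. Compare TRBC2 on CD4+ lymphocytes with and without CD3, and if omitting it helps, stain TRBC2 first or change the CD3 clone. Also stain before any fixation. If separation stays poor, test another TRBC2 clone, such as JX1.1 or KFNM if available.

If the two populations already total nearly 100%, review the sequencing calls instead, counting cells with one productive beta chain and checking constant region assignments against J usage.

I would hold the other 50 until the original samples agree within about five points, then keep both antibodies in the panel. Keep all αβ T cells as the denominator, since normalizing to single positives still undercounts TRBC2. Should TRBC2 remain dim, report TRBC1-negative αβ T cells as inferred TRBC2 in these healthy volunteers, provided TRBC1 gives two clean peaks.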